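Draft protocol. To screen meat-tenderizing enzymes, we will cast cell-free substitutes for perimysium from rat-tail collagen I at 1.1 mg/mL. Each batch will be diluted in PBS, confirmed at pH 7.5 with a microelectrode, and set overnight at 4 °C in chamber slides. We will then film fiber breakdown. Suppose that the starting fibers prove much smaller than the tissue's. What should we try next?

Comments. Faulty neutralization is the usual suspect, but the pH of every batch will already have been verified.

The draft relies on temperature alone to steer assembly in a dilute liquid. Cooling changes how quickly molecules join, while leaving them just as much room. Filling that room with another polymer favors association by a different route, and can give structures that cooling doesn't.

Collagen in PBS has almost no such neighbors. Persisting with cold gels could leave you ranking enzymes on fibers far thinner than those in meat.

Try crowding with polyethylene glycol (PEG). Although one might expect more nuclei and a finer mesh, 8 kDa PEG at 100% fractional volume occupancy produces long, thick bundles that chilling doesn't match. Longer chains give smaller fibers, perhaps because viscosity impedes assembly, and omitting the crowder gives the finest.

1. Dissolve 8 kDa PEG in PBS at about 400 mg/mL, bracketing this estimate in a pilot.
2. Combine 1:1 with neutralized collagen at 2.25 mg/mL.
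3. Incubate for one hour at 37 °C, then wash twice with PBS.
4. Before adding enzyme, look for widths above 1 µm and lengths reaching 60 µm.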